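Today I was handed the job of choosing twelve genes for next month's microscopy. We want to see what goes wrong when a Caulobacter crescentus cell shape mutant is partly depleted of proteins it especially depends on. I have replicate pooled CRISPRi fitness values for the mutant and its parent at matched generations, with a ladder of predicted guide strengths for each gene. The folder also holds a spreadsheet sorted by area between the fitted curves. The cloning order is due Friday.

I could take the top twelve rows, but what would never get there? A gene that the parent can hardly spare is at the floor with most guides. If the mutant needs it even more, only the gentlest guides can tell me, and they contribute little area. I might be dropping our best subjects.

So I need another column. I'll refit without forcing the curves through the origin, allow midpoints below zero, and restore any flat, depleted genes. Then I'll subtract parent from mutant fitted fitness at zero predicted strength, for all genes. I'll bootstrap 95% intervals for this and for area, carrying replicate variation through. My shortlist is the union of genes with either interval wholly below zero.

An intercept can hang on one badly predicted guide, so I want several weak guides agreeing at usable counts before I pick a gene.

This changes the order too. Each gene gets a weak and a strong guide, alongside a non-targeting control. For the newly added genes, strong guides alone would probably just give me two equally sick strains.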